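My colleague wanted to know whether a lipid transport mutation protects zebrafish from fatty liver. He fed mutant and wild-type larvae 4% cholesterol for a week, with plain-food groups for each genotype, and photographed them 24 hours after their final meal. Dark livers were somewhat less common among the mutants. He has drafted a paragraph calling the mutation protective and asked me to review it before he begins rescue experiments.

The claim is premature, because at 24 hours roughly a quarter of responders can still look clear, nearly as many as without fasting. The mutants might simply darken later.

Before attempting rescue, he should repeat the experiment with all four groups held in food-free water for about 48 hours, when nearly all responders should show. Both plain-food groups must remain clear to exclude starvation alone. Timing evidence is sparse, so he should also follow individuals of each genotype at 0, 24 and 48 hours. A persisting difference would support protection against fasting-associated steatosis.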